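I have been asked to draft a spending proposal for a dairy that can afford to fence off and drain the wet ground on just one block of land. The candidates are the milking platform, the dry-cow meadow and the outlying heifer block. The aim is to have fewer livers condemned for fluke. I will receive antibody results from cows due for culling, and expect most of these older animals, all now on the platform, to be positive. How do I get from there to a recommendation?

The money will only help if it goes where cattle are acquiring fluke, and the cull cows can't tell me where that is. Old cows can be positive with no evident transmission on their present pasture, probably because flukes from their heifer years live on untreated. They could also have been infected in some earlier adult season. If I simply follow the positives, I might drain the platform while infected heifers keep joining the herd.

Adding faecal tests won't settle it. Eggs or antigen in an untreated cow would show living flukes without showing when they arrived. So the proposal needs a season of testing before the digger is booked.

First, I'll reconstruct each age group's grazing and flukicide history, covering rearing and dry periods, and ask about fresh-cut grass.

Second, I'll screen before turnout for untreated seronegative animals. I want heifers, cows that will stay on the platform, and cows that will spend time on the dry-cow meadow. Negative cows may be scarce, so I'll budget to screen widely.

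Third, I'll have their movements recorded and retest them about four weeks after housing, when antibodies from autumn infections have had time to appear.

Fourth, for each group I'll divide new positives by animals retested. Converting heifers point to land grazed since their negative test. Converting cows implicate the platform if they had no other exposure, while conversion confined to cows that used the meadow directs me there. No conversions means low risk that season, though small groups can miss light transmission and a wetter year may differ.

If cows convert, I'll extend treatment and grazing changes to them and put the works on the implicated block where most new infections arise. If only heifers convert, I'll recommend trying the works and treatment on the heifer side first, with money reserved for retesting negative cows.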